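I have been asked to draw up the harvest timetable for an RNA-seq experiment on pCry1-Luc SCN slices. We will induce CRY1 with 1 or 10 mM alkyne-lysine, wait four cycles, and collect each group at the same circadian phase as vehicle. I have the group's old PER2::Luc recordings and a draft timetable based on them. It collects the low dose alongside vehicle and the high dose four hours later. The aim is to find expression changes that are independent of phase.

The timetable depends on the period estimates, and any error accumulates every cycle. These estimates come from mice in which PER2, a partner of CRY1, is fused to luciferase. Our slices have native PER2, and I should expect them to slow more, even if their untreated periods match.

I will provisionally add 0.7–1 h per cycle at both doses. The draft assumes no lengthening at 1 mM and one hour at 10 mM, so my estimates become 0.7–1 h and 1.7–2 h. Merely doubling would wrongly leave the low dose at zero.

The harvest delay is roughly the number of cycles times the lengthening. That puts the low dose three to four hours after vehicle and the high dose seven to eight hours after it. Following the draft could make ordinary daily variation look like regulation by CRY1.

The correction is thinly supported, and the fusion is only a suspected cause. I will pilot both lines with one virus preparation and set the final collection times from the live traces.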